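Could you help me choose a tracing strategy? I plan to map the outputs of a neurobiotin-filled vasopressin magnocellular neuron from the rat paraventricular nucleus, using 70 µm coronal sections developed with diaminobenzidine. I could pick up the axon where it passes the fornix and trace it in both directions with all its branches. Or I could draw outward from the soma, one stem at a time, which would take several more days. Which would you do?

Your first route lets one expected structure stand for the whole output. When a search begins from the familiar example, it recovers whatever is attached to that example and feels complete, since nothing in the procedure points to an independent second one.

Starting at the fornix would give you a pituitary-bound axon and its collaterals. Anything else leaving the soma would pass for dendrite, so you could underestimate the outputs and lose a central projection altogether.

Spend the extra days. These neurons can have two to four axon-like processes arising from the soma or proximal dendrites, sometimes at a single point, although how often is uncertain. List the origins at 100×, checking neighbouring sections, and name each process only after seeing its whole course.

Main axons arc past the fornix toward the median eminence, and there may be two. Their branches are collaterals. Tally separately the independent processes that run far without tapering or branch extensively into thin beaded strings, and give short beaded offshoots of dendrites their own colour as unclassified. Look beside the third ventricle and in the preoptic area, amygdala and lateral habenula. If label stops at a myelinated tract, search farther along it, and draw any gap as an inferred connection.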